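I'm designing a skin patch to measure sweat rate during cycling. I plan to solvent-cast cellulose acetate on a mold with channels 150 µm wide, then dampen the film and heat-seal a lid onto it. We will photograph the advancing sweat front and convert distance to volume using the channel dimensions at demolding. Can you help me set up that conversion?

A quick conversion would overstate sweat rate if sealing makes the channels shallower. Cast 100 µm channels in poly(vinyl acetate)/cellulose nanocrystal films lose at least half their depth during soaking and bonding, which pressing on the mold at 90 °C for an hour prevents. Your polymer may behave differently and need another temperature.

Hot-press half a dried film on its mold, dampen and seal both halves identically, and compare three cross-sections from each with their starting depths. Keep plain casting if it holds its depth, adopt pressing if only that does, and narrow the channels if both sag. Calculate volume from the sealed dimensions.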